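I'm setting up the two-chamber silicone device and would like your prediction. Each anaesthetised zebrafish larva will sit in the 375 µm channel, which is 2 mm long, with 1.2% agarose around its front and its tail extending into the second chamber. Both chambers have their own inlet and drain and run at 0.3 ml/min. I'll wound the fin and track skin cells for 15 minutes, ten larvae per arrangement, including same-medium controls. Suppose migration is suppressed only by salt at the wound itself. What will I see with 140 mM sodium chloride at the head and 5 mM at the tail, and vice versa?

The channel connects your two baths, so I wonder whether salt could reach the wrong end. Diffusion over 2 mm takes roughly 20 minutes, which is comparable to your recording, but what matters is the amount delivered. Even an empty channel about 375 µm across would pass only around a nanomole per minute with that concentration difference. Diluted into 0.3 ml/min, that adds a few micromolar to a 5 mM bath. What about bulk leakage? The larva and agarose obstruct it, and matched flows with separate drains leave little pressure to drive it. Even a leak of 1% of the flow would add only about 1.4 mM. The wound will see essentially what you supply to the tail chamber.

So with 140 mM at the head and 5 mM at the tail, cells should migrate briskly towards the wound, like your all-5 mM controls. With 5 mM at the head and 140 mM at the tail, migration should be suppressed, matching your all-140 mM controls.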